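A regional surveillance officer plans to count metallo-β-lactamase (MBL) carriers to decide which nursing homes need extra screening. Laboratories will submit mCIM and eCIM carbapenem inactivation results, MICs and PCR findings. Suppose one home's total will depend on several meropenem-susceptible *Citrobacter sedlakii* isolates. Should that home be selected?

1. How do positive results arise? Heavy inocula let even weak serine enzymes deplete the mCIM disk. *C. sedlakii* with extra SED-1 gene copies can also be eCIM positive without an MBL, for unsettled reasons, inflating the count.

2. Can susceptible, PCR-negative cases simply be subtracted? No. True MBLs, including IMP-27, can look identical.

3. What should the officer do? Hold double positives lacking MBL genes as unconfirmed, under precautions. Request sequencing or controlled imipenem versus imipenem-relebactam mCIMs, where zone recovery supports a serine enzyme, KPC included. Sequence unresolved cases, then decide using confirmed counts.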